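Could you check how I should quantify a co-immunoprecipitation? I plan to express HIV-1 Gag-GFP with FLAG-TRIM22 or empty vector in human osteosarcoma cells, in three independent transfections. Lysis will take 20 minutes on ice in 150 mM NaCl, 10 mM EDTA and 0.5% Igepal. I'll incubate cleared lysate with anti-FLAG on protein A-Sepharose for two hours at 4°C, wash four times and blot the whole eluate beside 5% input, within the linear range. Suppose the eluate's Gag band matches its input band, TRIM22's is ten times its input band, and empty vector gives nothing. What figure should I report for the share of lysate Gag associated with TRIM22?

The input lane represents 5% of the lysate used for the pull-down, so a matching Gag band means that you recovered 5% of the Gag. The tenfold TRIM22 band means that you recovered 50% of the bait. Assuming the captured TRIM22 is representative of the rest, the associated share of Gag is 5% divided by 0.5, or 10%.

Gag binds RNA, and your buffer contains no RNase, so some of the linkage could run through RNA. That would matter for a claim of protein-mediated binding, which would need an RNase comparison. However, you are measuring how much Gag is in TRIM22-containing complexes, and that counts Gag whatever holds it there. The empty-vector lane shows that recovery depends on TRIM22.

Calculate the ratio separately for each transfection and give the mean and spread, bearing in mind that any dissociation during washing lowers the estimate. Report that about 10% of lysate Gag is associated with TRIM22, based on 5% co-precipitation corrected for 50% bait recovery.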